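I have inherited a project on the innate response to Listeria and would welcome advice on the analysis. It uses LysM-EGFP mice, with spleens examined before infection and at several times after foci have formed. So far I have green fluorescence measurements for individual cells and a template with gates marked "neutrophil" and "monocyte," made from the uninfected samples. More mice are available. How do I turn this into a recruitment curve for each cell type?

Start by identifying both cell types without using the reporter. Stain fresh splenocytes, select the CD11b-positive events, and separate Ly6G-positive, Ly6C-intermediate neutrophils from Ly6G-negative, Ly6C-high inflammatory monocytes.

Your template relies on neutrophils outshining monocytes, which they do at rest. In established splenic infection, you should instead expect two nearly superimposed distributions. The template would still return two counts, but a change in lysozyme promoter activity could then look like the arrival or loss of a cell type.

Do the staining at every time point on your curve, with the original dose and with uninfected reporter mice alongside. Keep the acquisition settings fixed throughout. Little is known about exactly when the peaks converge or how completely, so one time point cannot stand in for the rest.

Now examine EGFP within the stained populations, one animal at a time. Divide the neutrophil median by the monocyte median, and watch for the severalfold resting value shrinking toward one. Then express both histograms as fractions of their own populations, using the same bin edges. Keep the lesser fraction in each bin and add these up to obtain the overlap. When the two types are equally frequent, half of that number is the smallest share of cells that any intensity rule will get wrong.

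Check the controls next. Good EGFP separation in uninfected mice, together with clean surface staining after infection, points to a biological change and away from a gating fault. Plot each population's median against its own starting level to find out which one shifted. A gain in monocyte signal would exaggerate the template's neutrophil curve, while a loss of neutrophil signal would flatten it.

Build your two recruitment curves from the antibody-defined counts. Wherever overlap is substantial, present the inherited green-only data as a single myelomonocytic curve. Assigning any behavior at those times to one subset will take an independent label or a depletion that surface markers show to be selective.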